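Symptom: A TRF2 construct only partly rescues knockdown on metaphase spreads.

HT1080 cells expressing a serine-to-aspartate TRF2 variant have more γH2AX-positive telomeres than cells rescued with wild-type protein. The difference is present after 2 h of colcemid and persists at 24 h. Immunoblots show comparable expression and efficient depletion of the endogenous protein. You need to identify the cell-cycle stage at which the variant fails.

The usual first move is to label the 2 h foci as interphase damage and count only the later increase as mitotic. This can put the entire early excess in the wrong phase. The roughly four-hour delay behind that rule depends on TRF2 itself, and a single substitution appears able to cut it short.

**Remedy:** Leave the stage unassigned and stain untreated interphase cells for every construct. Verify that knockdown alone increases their telomeric foci and that wild-type protein reverses this. For each replicate, find the variant's mean excess over wild-type rescue in nuclei, in 2 h spreads and in 24 h spreads. Keep nuclear and spread counts separate, as their detection differs.

**Interpretation:** An excess in nuclei means that the early metaphase foci may be partly or wholly carried over. No excess in nuclei, together with your raised 2 h count, points to accelerated mitotic deprotection.

**Caution:** Evidence for early onset comes from fixed fibroblasts expressing ectopic TRF2. To check the timing in your cells, examine G2 nuclei and try briefer arrests.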